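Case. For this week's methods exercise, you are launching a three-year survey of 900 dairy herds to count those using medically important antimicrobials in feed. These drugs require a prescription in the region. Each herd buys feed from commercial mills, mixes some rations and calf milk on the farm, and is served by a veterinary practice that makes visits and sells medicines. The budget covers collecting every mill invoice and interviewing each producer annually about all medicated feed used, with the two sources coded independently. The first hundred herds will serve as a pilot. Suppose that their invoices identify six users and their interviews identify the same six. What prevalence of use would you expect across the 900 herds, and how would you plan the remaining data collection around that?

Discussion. Six in a hundred scales to 54 herds, with sampling uncertainty of roughly two to thirteen percent, and perfect agreement makes it tempting to drop one source. But let's follow how a herd gets counted. A drug goes into something the animals eat, and then either a mill bills for it or the producer recalls it and thinks of it as medicated feed.

Could the agreement come from coders copying each other? They worked independently, so I'd drop that. Missing mill purchases seem unlikely too, since we collect every invoice. The first hundred herds might be unrepresentative, but surveying all 900 will resolve that.

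Now suppose the vet sells a tub of antimicrobial powder, and someone stirs it into calf milk or a home-mixed ration. No mill invoice exists. The interview ought to catch it, but the producer may well think of that as treating sick calves, and of medicated feed as something a mill delivers. Both sources would then say no, quite honestly, and independent coding wouldn't help. The prescription requirement doesn't close this route, because the vet can both prescribe and supply.

Notice that the interviews found nobody beyond the mill customers. Either no other herd medicates feed on the farm, or our question doesn't reach that practice. The pilot can't distinguish these, and since every herd mixes feed and has a vet selling medicines, I think undercounting is a serious risk. Three more years of the same questions would simply repeat it.

So I'd expect about six percent for mill-supplied use, and probably more for total use, though I can't say how much more. Before fixing the design, I'd get consent to pull veterinary dispensing records for the same hundred herds, including the 94 apparent nonusers. For each oral antimicrobial sold, we'd ask the producer whether it went into milk, ration, water or directly into the animal. If that reveals no extra users, we continue as budgeted. If it does, we collect dispensing records for all 900 and pay for them by targeting interviews at those purchases.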